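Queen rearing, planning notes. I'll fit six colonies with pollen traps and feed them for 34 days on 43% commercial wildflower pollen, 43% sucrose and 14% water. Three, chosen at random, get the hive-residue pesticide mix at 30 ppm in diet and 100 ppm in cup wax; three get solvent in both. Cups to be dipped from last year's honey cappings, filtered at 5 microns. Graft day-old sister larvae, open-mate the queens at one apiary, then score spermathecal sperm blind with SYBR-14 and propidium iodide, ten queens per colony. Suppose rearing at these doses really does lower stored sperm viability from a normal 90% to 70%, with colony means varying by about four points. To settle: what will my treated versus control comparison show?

Let's start with what the controls actually receive, since neither beeswax nor commercial pollen is likely to be free of pesticides. Filtering at 5 microns removes debris but leaves dissolved residues. Still, cappings are generally among the cleaner hive waxes, and we might roughly expect a fraction of a ppm to a few ppm, against the 100 ppm we add. Pollen might carry tens to hundreds of ppb, occasionally around a ppm, and we dilute it to 43% of the diet, against 30 ppm added. So our controls probably receive tens to hundreds of times less, and both groups share that background. To erase the difference, it would have to cause nearly the full effect already, which is unlikely.

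Next we can ask whether open mating blurs things, since the sperm come from drones we haven't chosen. With one apiary and the groups mating over the same period, both draw on the same drone population, and each queen averages over many mates. That adds some scatter but gives us no reason to expect a bias approaching twenty points.

Now we put the effect beside the noise. The colony is our unit, so we have three against three, with ten queens sharpening each mean. Taking four points as the standard deviation of colony means, the standard error of the difference is four times the square root of two thirds, or about 3.3 points. A twenty-point drop is about six standard errors, comfortably beyond the 2.78 we need with four degrees of freedom.

We should therefore see controls near 90% and treated queens near 70%, very probably a significant difference, with a 95% confidence interval of roughly 11 to 29 points. The design should reveal the effect of the combined diet and wax exposure at these doses.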